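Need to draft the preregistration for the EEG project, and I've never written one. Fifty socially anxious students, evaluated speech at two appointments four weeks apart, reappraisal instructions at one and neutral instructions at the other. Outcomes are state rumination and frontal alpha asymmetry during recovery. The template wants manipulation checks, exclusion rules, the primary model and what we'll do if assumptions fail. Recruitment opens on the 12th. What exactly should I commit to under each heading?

Settle the design first. Rumination may barely rise after a second speech, even weeks later, leaving reappraisal little to reduce, and counterbalancing can't fix that. This is uncertain in socially anxious students, but I'd prefer one visit with parallel groups. For 80% power, 25 per group detects only d = 0.8, and d = 0.5 needs 64 per group.

If you keep both visits, randomise 25 students to each order, with matched, counterbalanced speech topics. Fifty completers give 80% power for dz = 0.40, so recruit around 58, but also simulate a zero or negative second response. Measure both outcomes over matched baseline and recovery rests, say eight minutes, and rate rumination again just before the speech instructions, since an early baseline can hide a rise. Define asymmetry as ln(F4) minus ln(F3) power at 8 to 13 Hz, name your reference and rumination scale, and predict lower rumination and higher asymmetry scores with reappraisal.

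For manipulation checks, predict that:

- Anxiety ratings (0 to 100) rise from baseline to the speech at both visits.
- Rumination rises under neutral instructions, checked against both baselines at each visit. Anxiety can rise without it.
- Reported reappraisal use (1 to 7) is higher after reappraisal instructions. Ask after recovery to avoid cueing it.

Keep individuals who fail these checks, since dropping them biases the comparison.

For exclusions, applied blind to condition, remove:

- Sessions where no speech was given or the wrong instructions were delivered.
- Rumination scores with over 20% of items missing.
- EEG recordings with unusable F3 or F4, or under two minutes of clean data after ocular correction and rejection of two-second epochs exceeding ±100 µV. Keep their rumination data.

For the primary model, fit a linear mixed model per outcome, predicting the recovery score from condition, visit, order and that session's resting baseline, with a random participant intercept. Include people with one usable visit, and test condition two-sided with Holm correction across both outcomes. With parallel groups, regress recovery on condition and baseline.

If assumptions fail, specify that:

- Residual skewness beyond ±1 or unequal variance triggers 5,000 bootstrap resamples of participants.
- Nonconvergence triggers a regression of within-person differences, adjusted for order.

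Also register a first-visit-only comparison and its power, because the second induction may fail and people can't unlearn reappraisal. Run the whole pipeline on two or three pilots, then timestamp the registration on OSF before the 12th.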